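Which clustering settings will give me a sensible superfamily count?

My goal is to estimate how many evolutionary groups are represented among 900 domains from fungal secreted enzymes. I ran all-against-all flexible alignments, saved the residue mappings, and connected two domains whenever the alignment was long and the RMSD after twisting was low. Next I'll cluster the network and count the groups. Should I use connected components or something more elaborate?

Rebuild the edges before choosing, because false links can merge separate superfamilies and shrink your count. Twisting gives unrelated domains low RMSDs too, even with a twist penalty, by concealing how differently their fragments are arranged. Reuse each saved mapping, but superimpose the untwisted input Cα coordinates in one rigid fit, keeping every matched pair. Connect domains when that RMSD minus m times the matched length is below a threshold, calibrating m and the threshold on labeled pairs. Then cluster, remembering that unrelated groups with a common fold may still merge.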